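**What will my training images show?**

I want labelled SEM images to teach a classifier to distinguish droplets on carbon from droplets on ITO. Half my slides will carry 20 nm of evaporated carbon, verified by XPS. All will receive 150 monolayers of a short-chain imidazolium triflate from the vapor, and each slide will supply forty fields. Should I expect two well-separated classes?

**Best answer**

Your labels describe a thin layer as it was before a new liquid reached it. A change of liquid can undo an attachment that seemed perfectly sound, leaving you measuring a different surface under the old name. Cultured intestinal glands, for instance, can drop off their dish in magnesium-free buffer, probably because their adhesion proteins need magnesium, and the hormone readings shift with them.

Here the vulnerable layer is the carbon. Expect some fields labelled "carbon" to contain droplets on ITO, which will probably blur your classes by an unknown amount. Extra fields will carry the same error.

An ionic liquid can pull evaporated carbon away from its support, so XPS beforehand cannot supply your labels. With a short-chain triflate, 20 nm on ITO opens by about 100 monolayers, well short of your dose. Prepare slides at 25, 50 and 100, and search between droplets at 20,000–100,000× for ITO grain texture or drawn-back carbon. Check doubtful patches by AFM for steps near 20 nm. Train both classes at one dose below the onset of damage, accepting that the carbon class may then show a continuous liquid film.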